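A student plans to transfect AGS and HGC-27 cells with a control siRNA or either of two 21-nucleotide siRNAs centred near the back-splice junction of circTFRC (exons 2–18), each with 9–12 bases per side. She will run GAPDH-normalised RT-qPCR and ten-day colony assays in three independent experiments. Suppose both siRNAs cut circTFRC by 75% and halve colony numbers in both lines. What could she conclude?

The main alternative to consider is silencing of linear TFRC, since cells need the transferrin receptor for iron uptake and losing it could reduce colonies. Each siRNA matches the linear message on either side of the back-splice, but those matches lie far apart and are only 9–12 bases long. Efficient Argonaute cleavage generally needs pairing from the seed through to about position 16, so half a site is a poor substrate. Other TFRC circles sharing just one splice site offer the same half match. Similar bases at the normal exon boundaries could extend the pairing, which is easy to check by alignment, but enough silencing to halve colonies with both siRNAs is unlikely.

Seed-mediated repression of unrelated genes is also possible, and these overlapping siRNAs are less independent than two separate target sites would be. Still, shifting the sequence by even a base or two changes the seed and much of its target set. Matching effects from both make this a less likely explanation than their shared intended target.

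She could reasonably conclude that circTFRC knockdown reduces colony formation in AGS and HGC-27 cells, supporting a role for the circle in clonogenic growth or survival. Measuring linear TFRC in the same RNA, with a primer in an exon outside 2–18, would document specificity, and I would expect it to be largely unchanged. Rescue with an siRNA-resistant circle would strengthen the causal claim. The result would not yet distinguish slower proliferation from cell death, or establish a mechanism or a role in tumours.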